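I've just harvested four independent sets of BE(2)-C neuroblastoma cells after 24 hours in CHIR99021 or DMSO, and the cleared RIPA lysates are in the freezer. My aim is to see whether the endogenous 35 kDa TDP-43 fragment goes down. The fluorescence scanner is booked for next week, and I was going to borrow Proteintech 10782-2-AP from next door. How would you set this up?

I would start with Abcam ab57105 instead. Although the Proteintech immunogen overlaps the fragment, that antibody may show only full-length protein, so you could overlook a drop of more than half.

Probe PVDF at 1:1,000 overnight at 4°C, then use a near-infrared anti-mouse secondary. Scan brightly for the fragment without saturating it, and normalise to both loading control and unsaturated full-length signal.

Not every lab sees this advantage, so try both antibodies on DMSO lysate first. Proceed once that fragment band could lose over half its signal and remain measurable.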